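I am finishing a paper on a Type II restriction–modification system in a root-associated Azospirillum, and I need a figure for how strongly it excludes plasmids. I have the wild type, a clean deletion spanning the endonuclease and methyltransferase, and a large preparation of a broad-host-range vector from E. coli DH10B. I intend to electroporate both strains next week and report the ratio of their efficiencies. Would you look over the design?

That ratio could make a powerful system appear nearly inactive. Without its methyltransferase, your mutant might express a normally silent Type IV nuclease that attacks the Dcm marks on DH10B DNA. Such a barrier can cost orders of magnitude, though there is too little evidence to say how likely it is in your strain.

1. Before anything else, inactivate the endonuclease alone and confirm that methylation persists.
2. Purify the vector from the wild type and the clean deletion as well as DH10B. Run all nine combinations of DNA and recipient with independent cell batches.
3. Report the new mutant's transformants per microgram over the wild type's for unprotected vector, with intervals computed on logs. Wild-type DNA should bring this near one.
4. See whether the clean deletion accepts self-derived vector far better than wild-type-derived vector.
5. Make that strain competent while it carries either a methyltransferase construct or an empty control. Rescue confined to methylated DNA points to a repressible second barrier.

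If both diagnostic tests are positive, search transcriptomes from those growth conditions for upregulated nucleases anywhere in the genome. Deleting the right candidate should abolish the source preference.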